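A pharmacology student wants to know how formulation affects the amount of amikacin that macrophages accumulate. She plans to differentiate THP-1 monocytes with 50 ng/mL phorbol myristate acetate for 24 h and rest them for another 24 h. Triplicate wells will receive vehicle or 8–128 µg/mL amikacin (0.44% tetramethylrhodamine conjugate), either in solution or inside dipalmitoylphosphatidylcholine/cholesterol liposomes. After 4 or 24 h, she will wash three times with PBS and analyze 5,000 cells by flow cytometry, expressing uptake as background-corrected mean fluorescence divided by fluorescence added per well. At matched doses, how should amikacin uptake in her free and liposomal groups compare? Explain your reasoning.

I picture one of these cells after its rest: it is adherent, still somewhat activated by the phorbol ester, and actively phagocytic. Free amikacin reaches it as a very polar polycation that barely crosses membranes, so it enters slowly, mostly by pinocytosis. A liposome delivers a concentrated packet each time one is engulfed. Dipalmitoylphosphatidylcholine with cholesterol makes a fairly tight bilayer at 37 °C, so much of the cargo should stay enclosed while the cell feeds. Over hours, both forms collect in endosomes and lysosomes. During the washes and the wait for cytometry, that drug stays largely trapped, because it leaves far more slowly than those steps take.

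I do wonder whether the label reports the drug fairly. Rhodamine adds bulk and some hydrophobicity, but the conjugate remains a charged aminoglycoside and should still enter mainly by endocytosis. Extra uptake of the free conjugate would narrow the gap, but it would have to be severalfold to erase it. Quenching inside liposomes is another possibility. With a few hundred millimolar amikacin inside, 0.44% labelling gives roughly a millimolar of dye, where I would expect only modest quenching. Dividing by the fluorescence added partly corrects for brightness differences, although release inside cells could shift the exact ratio.

Could the cell simply be wearing liposomes on its surface? These are neutral vesicles, the cells are washed three times, and internalisation has been running for hours, so surface material should be a minor share.

At matched doses, I expect greater amikacin uptake from liposomes, roughly severalfold by 24 hours, with a smaller gap at 4 hours and weak separation at the lowest doses. Cell fluorescence should rise with dose, although uptake divided by input may stay flat or fall as phagocytosis saturates. Her design should show this relative advantage.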